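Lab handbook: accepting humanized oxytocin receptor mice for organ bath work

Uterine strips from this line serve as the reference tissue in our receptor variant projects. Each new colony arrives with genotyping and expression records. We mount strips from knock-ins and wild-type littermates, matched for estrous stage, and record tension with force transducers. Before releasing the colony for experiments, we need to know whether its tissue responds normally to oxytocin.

Most people first try one strong oxytocin challenge, but excess hormone can make even insensitive tissue contract fully.

1. Titrate wild-type strips in threefold steps. Choose the lowest reliably effective concentration, where lost sensitivity remains visible.
2. Give both genotypes vehicle, that concentration, and fivefold more oxytocin. The higher concentration checks that the tissue can respond.
3. Test the genotype-by-concentration interaction, because separate significance tests cannot establish a difference. A deficit only at the low concentration indicates reduced sensitivity.
4. Go lower if all oxytocin responses are maximal, because saturation hides differences.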